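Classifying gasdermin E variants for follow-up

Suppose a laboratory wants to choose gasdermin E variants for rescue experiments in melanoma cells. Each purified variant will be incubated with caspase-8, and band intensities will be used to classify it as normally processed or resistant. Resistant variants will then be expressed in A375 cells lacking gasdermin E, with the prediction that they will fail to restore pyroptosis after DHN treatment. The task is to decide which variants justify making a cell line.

A resistant variant is recognizable only when the wild-type protein is cut well. In standard buffer, caspase-8 cuts even wild-type gasdermin E weakly, leaving little room to detect a loss. Cleavage is markedly better at pH 6.5, and DHN acidifies the cells in which the predictions will be tested. The classification should therefore be made at pH 6.5, alongside a neutral reference.

1. Combine 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mm fresh DTT, where the DTT concentration is millimolar. Bring separate portions to pH 6.5, 7.0 and 7.4 at 37 °C.
2. Test the wild type and each variant at a starting concentration of 2 µM, with and without 100 nM caspase-8, in all three buffers. Withdraw aliquots at 0, 30 and 120 minutes.
3. Include the D270A cleavage-site mutant and an inhibitor-treated wild-type reaction at pH 6.5. Neither should yield the fragment.
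4. Run each variant on the same gel as the wild type, and compare fractions cleaved at matching pH and time. If the wild type is barely cut in any buffer, check enzyme activity, dose and incubation time before scoring variants.
5. In the recipient cells, measure intracellular pH under DHN and deplete caspase-8 and caspase-3 individually. Their products are the same size, so a band alone cannot identify the enzyme.
6. To establish whether the rescued response requires acidity, add 5 mM ammonium chloride with DHN, or pair 20 mM lactic acid with the non-acidifying STING agonist cGAMP. An effect of acidity should be reproduced by hydrochloric acid but not by sodium lactate. These treatments also alter upstream signaling, so they cannot replace the purified assay.

Advance the variants that remain poorly cut at pH 6.5 while the wild type is clearly processed, and record them as resistant at that pH.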